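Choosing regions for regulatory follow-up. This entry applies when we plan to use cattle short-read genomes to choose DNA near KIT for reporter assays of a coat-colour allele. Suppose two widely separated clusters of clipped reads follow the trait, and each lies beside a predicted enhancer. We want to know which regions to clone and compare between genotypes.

1. Hold the construct orders until both sites are sequenced. At this locus, one segment absent from the reference can cause trait-linked clipping at its own site and at a distant intact one, so we could spend months assaying unchanged DNA.
2. Prepare high-molecular-weight DNA from opposite homozygotes where available, because a longer allele competes poorly in PCR.
3. Amplify across every cluster by long-range PCR, priming in cleanly mapped flanks. Check sizes on 1% agarose and sequence with long reads. This is the step that distinguishes an altered site from an intact one.
4. Polish the recovered allele with short reads to remove consensus errors. Place it by BLAST and insert it into the reference, adjusting its ends until junction clipping stops.
5. Remap the cohort and review both sites. Expect clipping caused by the segment to largely go, because its reads now have their proper source.
6. Clone carrier and non-carrier versions of each region whose sequence really differs, and remove any intact site from the construct list.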